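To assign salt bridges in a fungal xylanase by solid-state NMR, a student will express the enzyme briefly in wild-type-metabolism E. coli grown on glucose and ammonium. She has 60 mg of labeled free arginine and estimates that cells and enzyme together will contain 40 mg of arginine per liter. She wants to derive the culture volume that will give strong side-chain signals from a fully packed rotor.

Protein draws on both supplied and homemade arginine, so its labeled fraction is f = U/(U + B), where U and B are their respective contributions. A biomass budget assumes that feedback inhibition makes B zero. In practice, f is sigmoidal in concentration, low until about 40 mg/L and above 85% at 80–120 mg/L. Concentration c must therefore be fixed first, and volume follows from the available mass m as V = m/c. Choosing 100 mg/L gives 0.6 L, rather than 1.5 L. Laboratories disagree on this threshold, so verify f in a small culture.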